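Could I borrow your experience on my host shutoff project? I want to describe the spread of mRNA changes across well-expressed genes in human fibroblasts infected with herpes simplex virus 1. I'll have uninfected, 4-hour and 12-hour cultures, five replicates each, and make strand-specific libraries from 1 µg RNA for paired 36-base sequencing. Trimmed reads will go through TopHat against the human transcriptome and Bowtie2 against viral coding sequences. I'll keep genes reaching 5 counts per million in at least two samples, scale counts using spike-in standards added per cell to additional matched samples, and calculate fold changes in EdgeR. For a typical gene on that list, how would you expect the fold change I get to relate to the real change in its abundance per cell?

The main difficulty in measuring host shutoff is that sequencing reports proportions. HSV-1 degrades host mRNA and suppresses its transcription while viral RNA accumulates, so libraries made from 1 µg of RNA do not preserve abundance per cell. Ordinary normalisation on host genes would centre their changes near zero on a log scale and hide the shared decline. Spike-ins added per cell supply the missing scale. Placing them in matched samples introduces some error common to all genes, but with equivalent infection and processing it should be small beside a severalfold loss. Those factors simply need to be carried into EdgeR as offsets or effective library sizes, without being replaced by TMM normalisation.

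Misassignment of short reads could create apparent differences between genes. To distort the overall spread, though, it would have to contribute a substantial share of the counts for many genes. Paired 36-base reads identify most well-expressed human genes adequately, and HSV-1 has little close sequence similarity to them. A constant mapping efficiency also cancels when a gene is compared with itself across conditions. Close paralogues may be blurred, but a typical gene should be little affected.

The expression filter could matter if it excluded the most strongly depleted transcripts. Here, however, the five uninfected samples can satisfy the two-sample requirement by themselves, so a well-expressed gene stays on the list even if it nearly vanishes during infection.

For a typical retained gene, the calculated fold change should therefore approximate the real change per cell, without a large systematic bias. A transcript falling to one quarter of its original abundance should read near 0.25, or a log2 change of −2. Most host genes should decline, more strongly at 12 hours than at 4, with the most depleted having the least precise estimates.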